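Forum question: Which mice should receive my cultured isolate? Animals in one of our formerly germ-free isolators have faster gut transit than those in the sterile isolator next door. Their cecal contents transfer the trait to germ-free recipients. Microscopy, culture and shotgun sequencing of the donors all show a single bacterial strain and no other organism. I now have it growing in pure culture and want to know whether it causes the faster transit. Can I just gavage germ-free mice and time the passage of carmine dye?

Best answer: A hasty negative could clear your strain when it had simply failed to colonize, so check fecal counts before interpreting the dye times. Otherwise, your plan is right.

Germ-free recipients can mislead when the donor has a complex microbiota. Whole contents bring along any partners that the responsible bacterium needs, whereas a pure culture arrives without them. In that situation, you would abolish the trait in affected mice with an antibiotic and add isolates back, comparing them with untreated and antibiotic-only mice from the same colony.

Your donors, however, carry just one organism. They show the trait without any microbial partners, so a germ-free recipient lacks nothing that the strain had in the donor. An antibiotic step would gain you nothing.

Give age- and sex-matched germ-free mice the washed isolate, sterile saline or donor cecal contents. Keep the groups in separate containment, with several cages each. Once fecal counts approach donor levels, measure transit. If the isolate speeds it up relative to saline, as the contents do, you have your cause.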